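Four hours on beads in cold cell extract can be enough for a truncated protein to disappear while its full-length counterpart survives. The proteasome, a protein-degrading complex, is possibly responsible. The experimenter recovers little binding partner and wrongly decides that the deleted region is needed for binding.

A drug metabolite can also disappear, during repeated extraction and drying of plasma. It probably decomposes into another familiar metabolite, inviting the claim that it never circulated. In each case, a change during handling passes for a fact about biology.

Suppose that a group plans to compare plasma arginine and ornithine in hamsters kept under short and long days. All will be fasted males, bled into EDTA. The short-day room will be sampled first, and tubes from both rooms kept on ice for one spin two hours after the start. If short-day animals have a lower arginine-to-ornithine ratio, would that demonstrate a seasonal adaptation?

It would not, because one group's samples have longer to react. Arginine resembles the vanishing metabolite, and ornithine the product that takes its place. As with the two proteins, unequal losses could create the contrast, although here the inequality comes from timing. Any conversion would tend to depress the short-day ratio most.

Mouse blood gives grounds for suspicion: two hours on ice can leave arginine below 20 µM and ornithine above 150 µM after a clean draw, probably through arginase. Whether hamster blood changes as quickly requires a comparison of immediately separated and held portions of the same draws. For the experiment itself, alternate between rooms, centrifuge every sample immediately, and quick-freeze its plasma for storage at −80°C.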